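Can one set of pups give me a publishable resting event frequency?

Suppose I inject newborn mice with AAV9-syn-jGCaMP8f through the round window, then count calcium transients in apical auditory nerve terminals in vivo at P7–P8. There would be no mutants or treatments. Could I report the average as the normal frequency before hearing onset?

I wouldn't, because your average would be on the order of ten times lower than the detected rate in GCaMP6 transgenics. The mouse lines behind that estimate aren't matched, so the exact multiple is uncertain. Adding pups won't close the gap. Your protocol suits a question such as whether a knockout loses practically all activity compared with identically injected controls. For a normal frequency, breed Snap25-GCaMP6s or NeuroD1-Cre with floxed GCaMP6f, and publish the detected transients per terminal per minute from those animals.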